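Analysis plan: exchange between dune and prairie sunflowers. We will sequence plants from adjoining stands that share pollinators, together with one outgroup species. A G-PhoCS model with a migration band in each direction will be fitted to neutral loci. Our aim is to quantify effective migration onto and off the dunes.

We will fit the model three times with independent seeds. For each fit and direction, migrants per generation (Nm) will equal the scaled migration rate times the recipient's θ, divided by four. One fit is insufficient because, in Heliconius and simulations, replicates conflict on magnitude and direction beyond Nm of about 1. Comparing fits will check for this in sunflowers. Above that level, directional claims will require concordant fits and matched simulations that correctly recover both one-way and symmetric migration. Failing either requirement, we will report Nm > 1 and leave the exact rate and direction open.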